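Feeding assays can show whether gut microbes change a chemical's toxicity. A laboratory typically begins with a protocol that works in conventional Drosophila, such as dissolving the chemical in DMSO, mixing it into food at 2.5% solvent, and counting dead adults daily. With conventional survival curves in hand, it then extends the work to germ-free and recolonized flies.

Lower the solvent first. At 2.5%, DMSO alone can kill germ-free adults even when conventional flies tolerate it, falsely suggesting that microbes detoxify the chemical. A solvent-free control exposes these deaths but cannot restore the dose-response curve.

Start at 0.25% or less. For 0.25%, add 250 µL of 400× stock per 100 mL of food. Rerun conventional flies at that level. Because the evidence covers one strain, compare vehicle with solvent-free food in every microbial condition, including recolonized flies. If survival differs, reduce DMSO and repeat. Otherwise, measure effects against each condition's own vehicle.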